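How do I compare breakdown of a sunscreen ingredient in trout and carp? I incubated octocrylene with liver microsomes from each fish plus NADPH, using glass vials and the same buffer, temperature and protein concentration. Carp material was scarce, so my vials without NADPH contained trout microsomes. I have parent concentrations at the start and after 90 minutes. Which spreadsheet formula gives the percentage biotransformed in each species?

For trout, use 100 × (parent without NADPH − parent with NADPH) / starting parent. That gives NADPH-dependent depletion, which you should call unresolved if it lies within replicate scatter.

For carp, no formula can supply the missing measurement. A compound this hydrophobic can go missing without any reaction, possibly by sticking to surfaces. One microsome preparation may lose tens of percentage points more than another, and matching the vials and protein does not prevent it. Inactive carp microsomes could therefore look highly active against a trout baseline. State how much parent you recovered and that carp biotransformation is undetermined. Labeling an estimate "preliminary" would not rescue it.

This behavior has little documentation across compounds, so test it in your fish. Run smaller replicate incubations of each species with and without NADPH, plus vials lacking microsomes. Avoid plastic, extract everything alike, and compare time-zero recovery with the dose. If background loss rivals depletion, quantify products with authentic standards and treat their sum as a minimum conversion. Share controls only once recoveries have proved equal.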